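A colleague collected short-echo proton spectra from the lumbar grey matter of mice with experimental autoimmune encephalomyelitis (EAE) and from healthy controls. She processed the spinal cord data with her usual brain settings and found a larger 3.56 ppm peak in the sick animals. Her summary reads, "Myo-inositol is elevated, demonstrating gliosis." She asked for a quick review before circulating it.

This peak arises from overlapping glycine and myo-inositol signals. Glycine is an abundant neurotransmitter in lumbar grey matter and appears to supply most of it, so a fit lacking glycine can credit that signal to myo-inositol. She should refit with both in the basis, extending to 4.2 ppm, and claim increased myo-inositol only if its other resonances, such as 4.06 ppm, also rise. It may prove unmeasurable. Meanwhile, her summary should say "probably glycine, with a possible myo-inositol contribution." Gliosis does occur in EAE, but showing it takes separate evidence, such as staining.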